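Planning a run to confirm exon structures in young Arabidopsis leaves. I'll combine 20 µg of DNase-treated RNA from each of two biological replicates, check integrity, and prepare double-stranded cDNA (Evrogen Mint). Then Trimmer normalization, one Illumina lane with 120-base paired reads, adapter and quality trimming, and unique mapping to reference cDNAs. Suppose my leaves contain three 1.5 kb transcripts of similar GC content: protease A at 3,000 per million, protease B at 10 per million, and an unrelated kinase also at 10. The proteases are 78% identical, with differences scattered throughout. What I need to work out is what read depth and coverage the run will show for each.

All three transcripts should be covered deeply over essentially their full length. Protease B and the kinase should have broadly similar depth, probably hundreds-fold, and protease A should remain the deepest, with its 300-fold lead greatly reduced.

For a rough calculation, I'll assume 100 million usable pairs. A transcript of average length at 10 per million gets about 1,000 pairs, and 1,000 × 240 bases over 1,500 bases gives 160-fold depth. Without normalization, A would be near 48,000-fold. Trimmer should cut A by roughly one to two orders of magnitude and raise the two rare transcripts perhaps a few-fold. These figures scale with lane yield.

Could abundant A strands pair with B and get it digested too? That would require the mismatched duplex to form efficiently at about 68 °C and be a good substrate for the nuclease. A 22% mismatch lowers the melting temperature by roughly 20 to 30 °C, bringing it close to the incubation temperature, where pairing is slow and unstable. Scattered differences also leave only short perfect stretches, and the enzyme strongly prefers matched duplexes. Meanwhile, A reanneals rapidly with its own complement, removing most of the excess. Near-identical paralogs would be at risk, but any loss of B should be modest, and even a twofold loss would leave ample coverage.

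Unique mapping will separate the proteases easily, since each 120-base read carries about 26 distinguishing positions. Depth will fluctuate along each transcript and taper at the ends, but internal exon junctions should have plenty of spanning reads in all three. I can go ahead with the run as planned.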